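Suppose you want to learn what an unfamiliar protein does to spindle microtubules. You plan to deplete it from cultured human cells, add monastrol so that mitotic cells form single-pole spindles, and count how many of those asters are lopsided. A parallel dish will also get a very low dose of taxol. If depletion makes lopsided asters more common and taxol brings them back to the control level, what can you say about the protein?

Report that it is involved in spindle microtubule dynamics, and leave the direction open. This phenotype is usually read as loss of a growth restraint, yet in HeLa cells it also follows depletion of DRG1, which promotes assembly. Results differ between labs, so check the usual reading in your own cells by comparing EB3 comets, which mark growing plus ends, in depleted and control mitoses. Faster comets would show faster growth, though not the protein's own role. Say "promoter" or "inhibitor" only when purified-protein assays and spindle regrowth after chilling agree.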